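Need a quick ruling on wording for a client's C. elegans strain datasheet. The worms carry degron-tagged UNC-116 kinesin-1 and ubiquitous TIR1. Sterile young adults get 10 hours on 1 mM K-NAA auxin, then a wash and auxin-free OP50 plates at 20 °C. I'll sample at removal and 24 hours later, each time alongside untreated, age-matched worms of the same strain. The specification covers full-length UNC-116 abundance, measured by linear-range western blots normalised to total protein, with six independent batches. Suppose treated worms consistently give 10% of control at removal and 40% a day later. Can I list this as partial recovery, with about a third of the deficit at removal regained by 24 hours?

The deficit at removal is 90 percentage points and a day later it is 60, so 30 of the 90 have been regained. That is a third. What I need to settle is whether anything between the auxin plate and the blot could produce that rise without the treated worms closing the gap.

During treatment, the tagged protein is degraded, leaving a tenth of the control amount. Some of that may sit in cells where TIR1 works poorly, but the specification concerns overall abundance, so its location doesn't matter. After the wash, auxin may linger inside the worms and keep degradation going. That would slow the return, yet it is part of what a client following this protocol would get, and I'm not claiming a synthesis rate.

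Over the next day, the obvious false source of protein would be offspring that never saw auxin, but these adults are sterile. Losing the sickest worms in the wash could enrich for less depleted ones, though it would take severe selection to quadruple the signal, and nothing here suggests it. Ageing and auxin-independent degradation could shift the baseline, which is why the same-strain, age-matched controls at each time are the right comparison. Control abundance would have to fall by three quarters in a day to explain the whole change, which seems implausible in young adults.

At the blot, measuring the full-length band excludes fragments, the linear range makes the ratios meaningful, and total-protein normalisation handles differences in loading. Agreement across six independent batches makes a transfer artefact unlikely. Axonal transport might remain impaired, but the datasheet makes no promise about function.

Yes, I'm confident this can be listed as partial recovery. I'd write: “Full-length UNC-116 abundance partially recovered from 10% of untreated, age-matched control at auxin removal to 40% after 24 hours at 20 °C, regaining about one third of the initial deficit (six independent batches).”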